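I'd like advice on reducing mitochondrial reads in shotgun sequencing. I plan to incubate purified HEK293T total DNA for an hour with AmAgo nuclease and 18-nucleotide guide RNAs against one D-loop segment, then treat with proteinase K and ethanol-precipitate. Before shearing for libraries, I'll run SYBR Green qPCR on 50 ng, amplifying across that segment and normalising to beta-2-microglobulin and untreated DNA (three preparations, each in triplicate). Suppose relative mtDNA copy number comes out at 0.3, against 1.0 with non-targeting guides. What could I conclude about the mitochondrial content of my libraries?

I'll follow the mitochondrial DNA through the tube. AmAgo cuts where its guides pair, within one segment of a 16.6 kb genome. Argonautes generally need single-stranded targets, so the D-loop is a plausible site, but the product is a nicked or at most linearised genome. Proteinase K then removes the enzyme and leaves the DNA. Ethanol precipitates cut and uncut molecules alike, and shearing breaks both into fragments of a few hundred bases that accept adapters equally well. I can't find a step that discards the cut genomes.

The qPCR sees something quite different, because one break between the primers disables that template strand. Cutting the short 7S DNA, if it spans the amplicon, could also lower the signal without touching a full genome. How much sequence would the library lose? If roughly 200 bases became unrecoverable in 70% of genomes, that would be under 1% of mitochondrial sequence, despite an apparent 70% depletion. Neither beta-2-microglobulin nor the non-targeting guides correct for this.

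I also wonder about the guides, which survive proteinase K and can partly co-precipitate. A complementary RNA might interfere with this particular amplicon, but an unmodified 18-mer should mostly melt off at extension temperatures, so local cutting is the likelier explanation.

I would conclude that about 70% of the templates spanning that segment are no longer amplifiable, and I would expect the libraries to have essentially the same mitochondrial read fraction as the controls, perhaps with a dip in D-loop coverage. A distant amplicon, such as one in ND1, should read near 1.0 and is worth running before sequencing. To reduce reads, I would prepare DNA from isolated nuclei, or deplete after adapter ligation using hybrid capture or Cas9 guides tiled across the whole mitochondrial genome, since a cut at that stage stops the fragment from amplifying.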